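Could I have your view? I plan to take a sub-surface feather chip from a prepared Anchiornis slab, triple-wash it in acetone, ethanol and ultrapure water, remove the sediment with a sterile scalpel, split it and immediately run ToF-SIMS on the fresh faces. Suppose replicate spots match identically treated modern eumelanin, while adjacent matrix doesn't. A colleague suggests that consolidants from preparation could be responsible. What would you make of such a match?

Consolidants deserve consideration because ToF-SIMS samples only the outermost few nanometres, so even a thin film can dominate a spectrum. Resin can also wick into porous rock, and solvent washing may not remove cured epoxy or cyanoacrylate.

To explain this result, however, a consolidant would have to reach the chip's interior, survive washing, cover freshly split feather at several spots while sparing adjacent matrix, and reproduce the eumelanin spectrum. Selective penetration is conceivable, but the spectral requirement is severe. Acrylics and polyvinyl acetate give prominent oxygen-bearing fragments, epoxies give bisphenol fragments, silicones give silicon-bearing ions, and animal glue gives amino acid fragments. Cyanoacrylate shares CN⁻ with melanin but has its own characteristic ions. None should reproduce the relative intensities across eumelanin's series of carbon and carbon-nitrogen clusters. A coating would be much more likely to obscure a match than to create one.

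A related concern is that other nitrogen-rich, altered organic matter can yield some of the same small fragments. That would matter if the identification rested on a few peaks, but agreement across the full pattern, confined to the feather, makes it a much weaker explanation.

The match would therefore be good evidence of endogenous eumelanin, or its diagenetically modified residue, and consolidant is an unlikely cause. The colleague's suggestion can be answered from the same spectra by confirming that polymer marker ions are negligible or distributed differently from the melanin ions. The conclusion would apply to the sampled feather, without establishing the colour of the whole plumage.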